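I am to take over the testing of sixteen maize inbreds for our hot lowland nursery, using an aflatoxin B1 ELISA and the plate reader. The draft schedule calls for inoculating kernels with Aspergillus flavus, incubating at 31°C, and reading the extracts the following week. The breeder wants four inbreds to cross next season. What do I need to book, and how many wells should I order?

I need two incubators and twice the sample wells. The ELISA can only report what accumulated under the conditions I chose, and kernels that hold toxin down at 31°C can carry as much as a susceptible landrace at 35°C. I only know that to be true of one Tabloncillo accession with one isolate, but I have no grounds for assuming our inbreds are different.

First, I'll pick intact living kernels of all sixteen inbreds and a susceptible check, and bring them to 25% moisture. Working in the safety cabinet, I'll inoculate with our local toxigenic isolate at about 350,000 spores per gram. Each entry gets three 10 g flasks at 31°C and three at 35°C, all for five days. That makes 102 flasks.

Next, I'll extract every flask and run the ELISA, allowing extra wells for standards and for diluting anything above the curve. I mustn't save wells by skipping flasks with little sporulation. Spores can stay scarce while toxin soars, so those could be the very failures I'm looking for.

Then I'll put three numbers side by side for each inbred: its toxin at 31°C, its toxin at 35°C, and the check's toxin at 35°C. Merely coming in under the check won't do, since a line can lose its resistance and still manage that.

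The finalists get a separate run at 31°C, with intact kernels beside kernels cut over the embryo, about 1 mm deep and 2 mm long. That cut leaves them alive but can wipe out a roughly tenfold advantage. I can't say how closely it mimics insect damage, so I'll report it as additional information.

The choice will rest on intact kernels at 35°C. Provided the check is high, I'll send the breeder only inbreds that stay low there, even if that means fewer than four.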